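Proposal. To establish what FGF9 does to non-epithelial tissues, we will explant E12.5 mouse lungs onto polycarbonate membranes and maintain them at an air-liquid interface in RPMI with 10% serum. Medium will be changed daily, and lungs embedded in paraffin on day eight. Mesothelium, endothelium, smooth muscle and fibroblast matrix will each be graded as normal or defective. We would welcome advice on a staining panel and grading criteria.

Review. Grading requires a picture of normal, and the handiest picture comes from tissue that has never been cultured. If culture itself changes a marker, every sample departs from that picture, whether or not its cells are present. A panel lifted from an embryo atlas could thus have your untreated lungs graded defective, and FGF9 credited with destroying a layer you were never able to see.

Which markers survive can only be learned by looking. On the limited observations available, EMCN, ACTA2, TAGLN and POSTN remain faithful in these explants. KDR, WT1 and ALDH1A2 do not, for unknown reasons, and pairing the last two offers no protection.

Start with EMCN for endothelium, ACTA2 or TAGLN for smooth muscle, and POSTN for matrix. Define normal from independent day-eight controls, with uncultured E14.5 sections in the same run. Unless those controls validate a mesothelial marker, enter that tissue as "not assessable", on the air-facing side too. Finally, give blinded control explants to your graders, and revise any criterion that fails them.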